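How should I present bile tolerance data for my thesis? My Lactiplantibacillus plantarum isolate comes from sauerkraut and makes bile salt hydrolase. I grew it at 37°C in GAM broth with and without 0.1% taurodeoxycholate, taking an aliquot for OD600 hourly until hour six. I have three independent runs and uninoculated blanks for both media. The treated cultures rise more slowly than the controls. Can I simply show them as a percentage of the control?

Yes, you can. For each run and hour, subtract the appropriate blank from both cultures, then compute 100 × treated / control. Plot the mean of your three runs with its standard deviation.

The case in which I would hesitate is GAM with 0.1% glycodeoxycholate. Those cultures can set over time, making successive aliquots unreliable. There is only scant evidence on how this happens, so anyone using that salt should start at 0.05% and test that the tubes remain pourable. You used taurodeoxycholate, which has the same steroid core but remains suitable for broth readings at 0.1%. You have no reason to lower your dose or repeat the work.

The hydrolase does not change that answer. A producer can deposit plenty of white precipitate over several days on agar with more taurodeoxycholate and still be followed by OD600 in a short assay like yours.

Label the axis "OD600 relative to control (%)" and describe the result as reduced growth. You would need viable counts to say that cells died.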